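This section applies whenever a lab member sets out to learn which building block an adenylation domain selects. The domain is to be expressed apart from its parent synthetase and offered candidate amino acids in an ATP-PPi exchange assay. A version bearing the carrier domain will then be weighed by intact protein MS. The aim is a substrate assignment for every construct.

1. Rescreen exchange-negative domains by hydroxylamine trapping. Functional domains can be silent in exchange, which requires the reverse reaction, whereas trapping requires only the forward one.
2. Add 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate to 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, all at pH 8.0. Allow 16 h at 30 °C for hydroxamate to accumulate.
3. Develop the colour with 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl. Centrifuge (17,000g, 5 min) and measure 200 µL at 540 nm against blanks.
4. Repeat negatives beside a known active domain and its substrate. Revisit construct and panel if only the control responds.
5. Load 100 µM holo protein with two equivalents each of amino acid and ATP (10 min, 25 °C, magnesium-containing buffer). With excess substrate, one fungal glycine module attaches several residues, and limiting it largely restores the single shift of amino acid mass minus water.
6. Because limiting substrate understates chain building, also load with 1 mM amino acid and 5 mM ATP, and file both spectra with the assignment.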